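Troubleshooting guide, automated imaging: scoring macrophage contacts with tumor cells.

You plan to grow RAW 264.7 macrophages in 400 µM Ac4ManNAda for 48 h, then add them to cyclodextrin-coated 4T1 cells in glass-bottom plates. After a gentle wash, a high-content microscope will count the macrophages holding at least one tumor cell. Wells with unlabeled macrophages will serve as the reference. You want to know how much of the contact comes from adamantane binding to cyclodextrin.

Change the reference wells first. This labeling activates RAW 264.7 cells before they meet any cyclodextrin. CD11b rises, and CD86, F-actin and migration reach roughly LPS-induced levels. A gain over unlabeled cells therefore mixes activation with binding, whichever instrument counts the contacts. A negative Griess assay is no reassurance, because labeling does not induce nitric oxide in the following day.

1. Prepare macrophages for 48 h, without cyclodextrin, in matched solvent, 400 µM Ac4ManNAda, 400 µM amantadine (tag only) or 2 mM ManNAc (sugar only). The fivefold excess of ManNAc allows for its poor uptake.

2. Stain for CD11b and CD86, and run MTT against untreated cells. The controls separate tag from sugar if amantadine raises CD11b, ManNAc does not, and both retain at least 70% of the untreated MTT signal. Expect labeling itself to cost about a third of that signal through slower growth, without killing cells.

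3. Include 400 µM Ac4ManNAc, since plain ManNAc cannot reveal stress from a hydrophobic, acetylated sugar. If it raises the markers, replacing adamantane might not help. Test the labeling reagent for endotoxin as well.

4. Make the essential comparison with a single batch of labeled macrophages. Divide it among unmodified targets, targets tagged with 50 µM DSPE-PEG2000-β-CD for 2 h, and tagged targets pre-blocked with excess amantadine.

5. Co-culture 1:1 for 4 h, then wash and image every well identically. Report association, since contact alone does not show engulfment.

6. Check that tagged targets score above both other groups, then subtract the pre-blocked score from the tagged score. Blocking is substantial but incomplete, so this difference errs low.

Use labeled macrophages with unmodified targets as the baseline, and report the blockable contact above it as a conservative estimate of host-guest recognition.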